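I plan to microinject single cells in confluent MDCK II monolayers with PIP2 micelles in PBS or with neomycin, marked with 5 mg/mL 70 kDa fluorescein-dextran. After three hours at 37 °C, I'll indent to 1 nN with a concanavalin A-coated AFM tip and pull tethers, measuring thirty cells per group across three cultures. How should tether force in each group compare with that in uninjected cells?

Pulling a tether separates membrane from the underlying cortex, so the plateau force reflects bilayer tension plus membrane-cytoskeleton adhesion, with adhesion usually dominating. At constant bending stiffness, force scales with the square root of their sum. PIP2 recruits and helps activate ezrin and related linkers that attach the apical membrane to actin. Neomycin binds the PIP2 headgroup and competes with those proteins.

Could the injection itself shift the force? A fine puncture reseals within seconds to a minute or so, and the calcium and volume disturbances generally settle within minutes to tens of minutes, well short of your three hours. Cells that fail to reseal tend to lose the dextran or leave the layer, so marked cells of normal shape have very likely recovered. Both groups also receive the same puncture, which could not account for changes in opposite directions.

Expect tether force to be higher with PIP2 and lower with neomycin than in uninjected cells, reflecting stronger and weaker attachment to the cortex. Individual cells will overlap, so compare the groups within each culture.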